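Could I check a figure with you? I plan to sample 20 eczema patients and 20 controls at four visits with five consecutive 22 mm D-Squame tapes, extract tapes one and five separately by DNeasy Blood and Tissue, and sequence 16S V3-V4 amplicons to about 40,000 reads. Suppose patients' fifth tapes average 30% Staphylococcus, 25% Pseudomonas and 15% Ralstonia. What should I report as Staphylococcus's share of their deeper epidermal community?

The 30% is a share of sequenced reads, so its meaning depends on what supplied the DNA. A fifth tape carries a thin layer of corneocytes and very few bacteria. The tape and adhesive are not necessarily DNA-free, and the forceps, tubes, enzymes, buffers, silica columns and PCR reagents can each add bacterial DNA. With so little template, that background can rival the sample, and 40,000 reads merely measure the mixture more precisely.

Ralstonia is a characteristic contaminant of purified water and reagents and an implausible major skin resident. Pseudomonas can live on skin, but it is also a common reagent contaminant, and 25% alongside Ralstonia strongly suggests a shared source. A few percent of background would hardly matter, whereas these two make up 40% of reads. Removing both would raise Staphylococcus to 30/60, or 50%. Even that is only illustrative, since some Pseudomonas could be real, other contaminants may sit in the remaining 30%, and handling can add Staphylococcus.

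The extraction also selects among cells. Proteinase K and the kit's lysis buffer open Gram-negative bacteria much more readily than staphylococci, which also resist lysozyme. Without bead beating or lysostaphin, Staphylococcus could be substantially under-recovered, while free contaminating DNA needs no lysis at all.

No community share should be reported from these figures. They support only the statement that Staphylococcus made up 30% of unfiltered fifth-tape reads in probably heavily contaminated samples, with the true share likely higher. Unused tapes from the same lot should go through the whole procedure, alongside extraction blanks, PCR blanks and a diluted whole-cell mock community. Total 16S qPCR would show which samples exceed background, and their shares can be recalculated individually after removing contaminant sequence variants. The result should be described as superficial stratum corneum, since five tapes do not normally reach the deeper epidermis.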